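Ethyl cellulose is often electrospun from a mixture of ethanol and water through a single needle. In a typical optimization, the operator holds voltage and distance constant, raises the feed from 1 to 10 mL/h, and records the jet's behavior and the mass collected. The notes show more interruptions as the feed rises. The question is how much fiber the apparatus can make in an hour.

A hasty report would place the limit below 10 mL/h and could understate capacity about a hundredfold. Stability in this system can fall and then rise again. Between 20 and 60 mL/h, the cone shrinks and beads diminish, although jetting may still be intermittent. At 100–150 mL/h, the cone sits inside the needle and the jet becomes continuous, with no sheath liquid. The resulting microfibers are porous, free of beads, and more even than those made at 1 mL/h.

The likely explanation is that rapid flow renews the liquid at the tip before it can dry. Ethanol loss in flight may then precipitate the polymer, allowing fibers to form before all the solvent leaves.

To find the real capacity, extend the series to 30, 60, 100, and 150 mL/h, spinning downward onto a grounded collector in a fume hood. Collect for ten minutes, vacuum-dry, and multiply the mass by six. Report the fastest repeatably steady condition whose electron micrographs show separate, unbeaded fibers. These ranges rest on a single formulation, so screen again whenever the grade or solvent changes.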